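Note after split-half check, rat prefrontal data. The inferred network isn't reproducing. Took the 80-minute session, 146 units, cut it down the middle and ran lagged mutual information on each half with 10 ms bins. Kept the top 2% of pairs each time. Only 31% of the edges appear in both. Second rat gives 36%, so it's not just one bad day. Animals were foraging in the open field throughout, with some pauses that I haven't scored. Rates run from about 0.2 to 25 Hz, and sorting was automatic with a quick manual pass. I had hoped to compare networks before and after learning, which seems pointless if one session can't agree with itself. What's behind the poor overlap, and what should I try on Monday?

My best bet is that the top 2% cutoff is slicing through noisy scores. With 10,585 pairs, you're keeping about 212 (twice that if directed), and a 0.2 Hz unit supplies only 480 spikes per half. Chance overlap is about 2%, so 31 to 36% suggests reproducible structure, though some could just reflect firing rates. Changing behaviour is the next suspect, then sorting drift.

On Monday, in order:

1. Split into alternating one-minute blocks. Much better agreement than between halves points to slow changes in behaviour or recording. Equally poor agreement points to sampling noise.
2. Plot the scores from one half against the other. If the lost edges sit just below the cutoff, thresholding is the problem, and you should compare continuous weights.
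3. Correct for rate and slow comodulation. Subtract each pair's mean score from surrogates jittered within about 50 ms, then repeat with units above 1 Hz and a short, fixed lag range. Overlap might fall if rate bias was propping it up.
4. Score the pauses from tracking, starting with speed below about 3 cm/s. Then compare running only, with matched durations and speeds. Improvement would implicate behavioural state.
5. Check amplitudes, rates and refractory violations over time. If the changing edges cluster on a few units, re-sort or drop those, and check neighbours for duplicates.

If you want candidate excitatory edges, also check the sign of each pair's lagged correlation. Mutual information rewards a spike that predicts silence too, so anticorrelated, often unconnected pairs can crowd the top 2%. If there are many, rank only the positive pairs and recheck the overlap, which may or may not improve.

The learning comparison is still worth pursuing. You need to ask whether networks differ more across learning than between equally long, behaviour-matched samples without learning. Ideally that means two baseline sessions separated by the same interval, with the same units tracked. If individual edges stay unreliable, fall back on population coupling or assembly patterns, check their split-half reliability first, and treat the rat as the replicate.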